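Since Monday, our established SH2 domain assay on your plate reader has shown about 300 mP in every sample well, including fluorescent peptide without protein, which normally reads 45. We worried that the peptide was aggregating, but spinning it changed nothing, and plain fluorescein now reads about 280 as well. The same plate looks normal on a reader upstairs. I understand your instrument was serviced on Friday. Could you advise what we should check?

The most likely cause is a filter, dichroic or polarizer left in the wrong configuration after Friday's service. Your fluorescein result and the normal reading upstairs clear the reagents. Because bound and free peptide now read alike, I would first suspect excitation light leaking into the detector, since scattered light is strongly polarized and can swamp the signal.

Please check the following in order:

1. Read buffer alone, free peptide and peptide with protein, and view the raw parallel and perpendicular intensities. Sample counts should be at least five to ten times those of buffer. If buffer is nearly as bright, stray light or background is dominating. Raising the fluorescein concentration tenfold should then pull its polarization down, whereas a calibration error would leave it unchanged.

2. Confirm that the installed optics match the positions listed in the software. Fluorescein needs approximately 485 nm excitation and 520 to 535 nm emission, with a dichroic near 505 nm if one is used. Check that the user-accessible filters and polarizers are fully seated and correctly oriented.

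3. Compare the protocol with a run saved before Friday, particularly the gains, G factor, focal height, plate type and blank subtraction. Restore anything that was reset, and make sure neither channel is saturated. A wrong G factor can raise all the values, but would normally leave a difference between bound and free peptide.

4. Once the signal is well above background, recalibrate with about 10 nM fluorescein at pH 8 or above, using a target of 27 mP or your usual reference value. Free peptide should return to about 45 mP, with your normal window. Please don't recalibrate first, as this could conceal an optical fault.

If the readings remain high, send us the serial number, service report, protocol file and raw data from both readers so an engineer can recheck the optics. Meanwhile, use the upstairs reader and repeat any measurements made on this one since the service.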